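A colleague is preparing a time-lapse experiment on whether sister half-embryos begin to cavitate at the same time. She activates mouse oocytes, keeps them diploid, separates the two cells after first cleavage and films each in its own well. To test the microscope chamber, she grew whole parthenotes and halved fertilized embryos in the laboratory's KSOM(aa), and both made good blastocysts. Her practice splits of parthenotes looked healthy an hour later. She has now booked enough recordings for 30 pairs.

The booking rests on embryos that cannot predict her yield. Parthenotes that have also been split may mostly fail in KSOM(aa) while both of her test groups thrive, and early survival gives no warning. She should begin with a commercial single-step human IVF medium such as SAGE 1-Step, comparing it with a second on roughly 25 split parthenotes each. Evidence is limited to one laboratory, so this belongs in her own chamber. She can then book recordings using the lower confidence bound for the fraction of pairs in which both sisters become blastocysts.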